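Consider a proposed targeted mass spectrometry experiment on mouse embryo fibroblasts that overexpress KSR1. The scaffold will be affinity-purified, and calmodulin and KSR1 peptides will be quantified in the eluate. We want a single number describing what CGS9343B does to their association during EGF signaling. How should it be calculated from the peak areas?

The customary drug-to-vehicle ratio after stimulation cannot distinguish complex gained from complex retained.

Assume that peak areas are proportional to recovered protein. Calmodulin area divided by KSR1 area then gives R, the relative complex per scaffold. Let B be its resting value and f the fraction remaining after EGF. It follows that

R(resting) = B and R(stimulated) = B × f.

One stimulated reading cannot determine two unknowns. Vehicle and drug therefore each need a resting and a stimulated sample, all lysed and washed in 1 mM calcium, since chelation abolishes binding. Scale vehicle B to 1 and calculate, for each treatment,

Δ = R(stimulated) − R(resting) = B × (f − 1).

By co-immunoprecipitation and blotting, starved fibroblasts with roughly ninefold KSR1 lose almost all the complex after EGF, making Δ about −1. Sixteen hours of 40 μM CGS9343B leaves B unchanged and keeps f near 1, making Δ about 0. The customary ratio is thus large without any gain in binding.

Check for this pattern in your eluates by running all four conditions, and report B and Δ for each treatment.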